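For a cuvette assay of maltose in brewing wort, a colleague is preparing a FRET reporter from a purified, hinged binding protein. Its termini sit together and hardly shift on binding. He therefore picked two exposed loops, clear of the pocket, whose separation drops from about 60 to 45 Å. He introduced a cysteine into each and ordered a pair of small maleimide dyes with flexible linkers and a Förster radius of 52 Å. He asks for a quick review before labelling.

His choice of sites is sound. Mobile loops become a doubtful choice when two whole fluorescent proteins are inserted, since their bulk may disrupt folding or closure. In that case, screening circular permutants on the termini is the better start. He is attaching small dyes on flexible linkers, so the chain stays uninterrupted and orientation should largely average out. Distance is therefore the right guide, and his separations straddle the Förster radius, where FRET is most sensitive. He should label the loops as planned and titrate with maltose.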